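A biochemist would naturally tag bacterial shell proteins at the C-terminus, which they usually tolerate. Yet tagging both CcmK3 and CcmK4 there understates their association. CcmK4 is probably clipped by proteases, and same-end tagging also weakens the signal for unknown reasons.

A materials chemist might equally trust sparse dyes to reveal how two peptides mix in fibres. Trading the dyes can change the answer, probably by altering molecular contacts. In each field, a sensible labelling choice helps determine the result.

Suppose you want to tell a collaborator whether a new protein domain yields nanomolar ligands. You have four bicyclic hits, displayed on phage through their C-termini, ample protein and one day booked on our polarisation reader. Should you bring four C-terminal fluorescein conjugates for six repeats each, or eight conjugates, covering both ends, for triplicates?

The first option again rests everything on one placement, and an obstructive attachment obstructs in every repeat. Your dye corresponds to the shell protein's tag, and lost affinity to its faint association signal. You could wrongly report an unpromising domain.

We recommend eight conjugates, because an end that accepts phage may not accept fluorescein. Evidence is sparse, but the penalty can exceed a hundredfold. Use short spacers and titrate protein into about 1 nM of each. If the two versions disagree, or both look weak, bring us unlabelled peptide for surface plasmon resonance before writing off that hit.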